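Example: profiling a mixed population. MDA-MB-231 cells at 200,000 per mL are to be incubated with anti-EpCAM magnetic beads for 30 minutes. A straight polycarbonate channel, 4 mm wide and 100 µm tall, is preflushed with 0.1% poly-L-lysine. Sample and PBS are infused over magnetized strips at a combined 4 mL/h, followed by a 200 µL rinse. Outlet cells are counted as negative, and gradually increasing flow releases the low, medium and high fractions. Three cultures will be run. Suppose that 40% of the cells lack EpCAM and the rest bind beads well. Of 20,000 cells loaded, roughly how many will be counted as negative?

Your mixture contains 8,000 negative cells, but counting them at the outlet assumes that only the magnets can hold a cell back. If three cultures agreed on a misleadingly low count, I would look first at the preflush. Poly-L-lysine leaves a positively charged film that sticks cells down regardless of EpCAM, and 0.1% is ample for coating. Every replicate would share that error.

Would enough cells touch it? Roughly, these cells sink at 5 to 10 µm per second while travelling at about 3 mm per second. Over a few centimetres they fall a distance comparable to the 100 µm channel height, so many will reach the floor. Wall shear is only about 0.17 Pa, giving a few hundred piconewtons of drag, which polylysine adhesion can readily withstand. Serum protein could mask some of the coating, but there is no blocking step, and PBS offers no protection. The rinse has enough volume to clear suspended cells but won't reliably remove attached ones.

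Stuck negatives will then either stay behind or detach as the flow rises, when you will count them as EpCAM-positive.

Expect substantially fewer than 8,000 negatives, plausibly a few thousand or fewer, although the exact loss needs measuring. Replace the polylysine with a nonadhesive treatment such as Pluronic F-127 or BSA, then run bead-free cells and confirm that nearly all emerge by the end of the rinse. With that fixed, your count should approach 8,000.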